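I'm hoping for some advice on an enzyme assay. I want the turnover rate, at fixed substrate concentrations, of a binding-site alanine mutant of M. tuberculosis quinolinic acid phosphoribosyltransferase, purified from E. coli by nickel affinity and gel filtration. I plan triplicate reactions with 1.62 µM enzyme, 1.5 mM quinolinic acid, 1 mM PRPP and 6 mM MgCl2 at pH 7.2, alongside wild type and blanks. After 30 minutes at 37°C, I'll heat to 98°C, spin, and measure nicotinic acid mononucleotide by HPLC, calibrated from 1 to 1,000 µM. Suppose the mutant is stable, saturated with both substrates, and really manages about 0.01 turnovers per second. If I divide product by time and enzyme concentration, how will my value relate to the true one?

Dividing product by time and enzyme concentration gives the true rate if production stays linear and the product is recovered. Here, 1.62 µM enzyme at 0.01 per second for 1,800 seconds makes about 29 µM nicotinic acid mononucleotide, comfortably within the calibration. That represents 18 turnovers per site, so a first-turnover burst could add only about 6%.

The first risk is that substrate runs short. The reaction consumes about 3% of the PRPP and 2% of the quinolinic acid, leaving little product to compete with either. PRPP also decomposes in warm magnesium solutions, but much of it would have to disappear to slow a saturated enzyme, which is unlikely in 30 minutes with fresh stock.

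The second risk is the heat stop. Even a minute of continued turnover at the same rate adds only about 3%, and faster catalysis during warming should be brief in a small tube. Heating can also hydrolyse some mononucleotide, but a short treatment should cause modest loss, which standards heated in reaction buffer would correct.

The measured value should therefore be close to the true 0.01 per second, probably within roughly 10 to 20%, provided that the enzyme concentration is accurate and expressed per active site. The wild type needs separate attention: at 0.1 per second it would consume almost 30% of the PRPP, and above about 0.34 per second it could exhaust it. Use less wild-type enzyme or a shorter incubation for that comparison, and run the mutant as planned.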